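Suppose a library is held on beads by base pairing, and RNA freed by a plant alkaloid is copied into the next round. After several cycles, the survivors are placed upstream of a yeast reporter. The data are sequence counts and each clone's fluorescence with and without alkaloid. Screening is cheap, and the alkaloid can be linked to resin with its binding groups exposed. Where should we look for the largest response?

Survival per round is approximately h × r, the probabilities of hybridising and of release. After n rounds, abundance scales as (hr)ⁿ. Release rewards switching, but a fold that hides the docking sequence lowers h, compounding its disadvantage regardless of regulatory strength.

Column SELEX removes h, so run it alongside. Because it rewards only binding, switches will be scarce and medians flat. Screen its late pools anyway. Missing a hit of frequency f among N clones has probability about exp(−Nf), so N = 3/f gives 95% detection. Whether a superior switch exists remains uncertain until you compare both arms' best clones.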